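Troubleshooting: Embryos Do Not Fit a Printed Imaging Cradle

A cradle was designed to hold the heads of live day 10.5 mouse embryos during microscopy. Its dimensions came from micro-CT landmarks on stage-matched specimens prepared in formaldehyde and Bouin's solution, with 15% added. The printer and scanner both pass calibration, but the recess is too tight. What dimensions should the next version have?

Adding another few percent would still leave the recess undersized. Bouin's can shrink these heads by about a quarter in linear size, so your template was much smaller than life. Divide the original scanned dimensions by 0.735, enlarging them by about 36%, and then add clearance. Take no cube root, and do not merely add back the percentage lost. This assumes similar shrinkage along each axis and cannot repair distorted shape. The factor is tentative and labs' findings differ, so check freshly dissected heads before printing a batch.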